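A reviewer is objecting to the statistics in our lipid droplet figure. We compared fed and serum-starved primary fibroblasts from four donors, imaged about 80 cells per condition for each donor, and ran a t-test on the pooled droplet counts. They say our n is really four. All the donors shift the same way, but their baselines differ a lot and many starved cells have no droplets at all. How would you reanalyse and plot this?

The reviewer is right: your n is four, but pairing handles the different baselines.

1. Calculate mean droplets per cell for each donor and condition, keeping the zeros.
2. Run a paired t-test on the logged means, provided all exceed zero, and report the fold change with its 95% confidence interval. Avoid Wilcoxon, since four pairs cannot give a two-sided p below 0.125.
3. Draw a SuperPlot, with faint individual cells coloured by donor and the paired means joined by lines. Add a panel showing each donor's percentage of droplet-free cells.

A negative binomial mixed model with donor intercepts and treatment slopes is useful if you need cell-level covariates, but it is fragile with four donors. If the interval is wide, add donors, since more cells will help little.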